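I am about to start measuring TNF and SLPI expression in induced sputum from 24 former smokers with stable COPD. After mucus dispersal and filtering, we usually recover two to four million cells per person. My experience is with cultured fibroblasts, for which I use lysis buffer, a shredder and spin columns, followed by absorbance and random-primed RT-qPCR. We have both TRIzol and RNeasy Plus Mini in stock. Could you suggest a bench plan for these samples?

Use the RNeasy Plus kit, and break the bacteria in the pellet before removing DNA. They probably survive lysis buffer and shredding, while the gDNA eliminator catches only released DNA. Your fibroblast routine can therefore leave substantial bacterial DNA behind. Even with human primers, this inflates absorbance, makes you add too little RNA, and may compete for reagents during reverse transcription.

1. Make aliquots of about one million cells. Larger loads need their own validation.
2. Add 350–600 µL of Buffer RLT Plus, remembering that the beads will retain some liquid.
3. Vortex for 5 minutes with a mixture of 0.5 and 1.0 mm ceramic beads. This is the crucial change, and 3 mm glass beads are less effective.
4. Spin at 12,000 × g for 1 minute.
5. Put the supernatant through the gDNA eliminator, then purify RNA from the flow-through without DNase. For degraded material, consider the total RNA variant, which keeps fragments below 200 nucleotides.

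Keep the beads and eliminator together, because beads with TRIzol still leave DNA to digest. DNase is a poor fallback, since short treatment is insufficient and prolonged or repeated treatment damages RNA. Repeated rounds can cost a third to a half of the total nucleic acid, DNA included.

The evidence base is small, so first process a few split samples with and without beads. Confirm that your polymerase gives no bacterial product without template, then run universal bacterial PCR on RNA that has not been reverse transcribed. A missing band means DNA is undetectable by that assay. Validate separately for heavily infected specimens.

Finally, bacterial RNA remains and makes integrity numbers unreliable. Amplify about 75 and 400 bp of one human housekeeping transcript, and calculate ΔCt = Ct(long) − Ct(short). Provided the efficiencies are similar, a larger difference means more degradation.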